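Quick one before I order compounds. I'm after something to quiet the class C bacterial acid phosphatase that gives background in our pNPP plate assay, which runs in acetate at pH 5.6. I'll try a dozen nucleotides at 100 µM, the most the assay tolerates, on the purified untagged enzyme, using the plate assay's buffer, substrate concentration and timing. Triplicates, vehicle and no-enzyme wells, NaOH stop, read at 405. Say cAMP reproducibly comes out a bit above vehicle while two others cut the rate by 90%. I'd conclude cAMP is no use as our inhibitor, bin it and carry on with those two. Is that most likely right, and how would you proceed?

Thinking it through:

Could cAMP be a useful inhibitor that this screen misses? A small rise could be real. These enzymes pass through a phosphorylated intermediate, and an added compound might speed its breakdown or accept the phosphate. Such a compound might inhibit at a higher dose or a different substrate concentration. Does that help you? No. You are already at the highest tolerated dose, with your own buffer, substrate and timing. Those are the conditions where it has to work.

Could an artefact be hiding strong inhibition? Nucleotides don't absorb appreciably at 405 nm, and no-enzyme wells cover background colour. The NaOH stop evens out the final pH. At 100 µM, cAMP should barely shift the acetate buffer. The enzyme is purified and untagged, so I have no tag or partner protein to blame.

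What else might the two hits be doing? Class C phosphatases hydrolyse many nucleoside monophosphates. Your hits may be competing substrates, which occupy the enzyme without making colour. Is that a problem? Only if they run out. A 90% reduction over your actual incubation suggests that they last long enough at the enzyme level tested. Real samples could consume them faster if they contain more enzyme or other nucleotidases. They might also compete for the activity you want to measure.

Your conclusion is very likely right. I would drop cAMP without chasing the small rise, and carry on with the other two. As the normal next step, run each in the real plate assay for the full incubation, and keep whichever suppresses the background while best preserving your wanted signal.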